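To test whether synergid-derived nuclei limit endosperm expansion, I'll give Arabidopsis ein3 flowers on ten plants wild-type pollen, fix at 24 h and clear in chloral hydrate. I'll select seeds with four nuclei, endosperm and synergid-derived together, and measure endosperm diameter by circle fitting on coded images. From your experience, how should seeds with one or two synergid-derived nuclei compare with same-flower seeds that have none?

The comparison depends on what each seed has been through before fixation. After fertilisation, the primary endosperm nucleus divides nearly synchronously to give two nuclei and then four, while the endosperm enlarges. The persistent synergid fuses with the endosperm, and its nucleus is normally eliminated. When ethylene signalling is impaired, that nucleus can survive and divide alongside the endosperm nuclei.

A seed with four nuclei and no synergid contribution has therefore completed two rounds of endosperm division. A seed with two synergid-derived nuclei has only two true endosperm nuclei and has completed just one. A seed with one synergid-derived nucleus has three true endosperm nuclei, implying an unfinished second round or a scoring error, and should be uncommon. Selecting on the total thus picks earlier-stage seeds for the synergid group. The gap is up to a whole nuclear cycle, roughly several hours of growth in an endosperm less than a day old. Sharing a flower does not remove it, because ovules are fertilised at different times.

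Synergid-derived nuclei might also slow development, but no such delay is needed to produce this bias, and these samples could not establish one. Fixation and clearing may alter dimensions, but should affect both groups similarly.

Seeds with synergid-derived nuclei should therefore have smaller endosperm diameters, most clearly those with two, even if those nuclei have no effect on expansion. To test the hypothesis, match seeds by the number of true endosperm nuclei, comparing, for example, four alone with four plus synergid-derived extras. A paternally introduced nuclear marker can help assign origin, provided it stays distinguishable in the shared cytoplasm and chloral hydrate is replaced with a fluorescence-compatible method. Live imaging from fertilisation would best separate slower development from restricted expansion.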